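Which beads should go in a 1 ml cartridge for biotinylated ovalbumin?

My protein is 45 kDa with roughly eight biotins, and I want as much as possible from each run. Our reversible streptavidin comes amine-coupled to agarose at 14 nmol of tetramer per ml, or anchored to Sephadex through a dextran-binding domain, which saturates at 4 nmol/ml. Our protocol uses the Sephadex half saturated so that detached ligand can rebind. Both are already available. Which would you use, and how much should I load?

Most people would reach for the anchored version, because amine coupling spoils some binding pockets. However, your agarose has seven times as many tetramers as the half-saturated Sephadex, and orientation probably improves each one only about 1.5-fold.

Rank them by tetramer density times proteins captured per tetramer. With two accessible pockets and assumed efficiencies of 0.5 and 0.75, a coupled tetramer captures 1.0 protein and an anchored one 1.5. Multiply by 0.045 mg per nmol of ovalbumin:

Agarose gives 14 × 1.0 × 0.045 = 0.63 mg/ml.

Half-saturated Sephadex gives 2 × 1.5 × 0.045 = about 0.14 mg/ml.

Saturating the Sephadex would bring it to only 0.27 mg/ml. Use the agarose and load about 0.5 mg, which leaves a 20% margin.

Treat these as planning figures, since the efficiencies are not established for your protein. Give one cartridge excess ovalbumin for 30 minutes. Whatever is missing from the flow-through and washes has bound, and assaying the eluate tells you how much comes back.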